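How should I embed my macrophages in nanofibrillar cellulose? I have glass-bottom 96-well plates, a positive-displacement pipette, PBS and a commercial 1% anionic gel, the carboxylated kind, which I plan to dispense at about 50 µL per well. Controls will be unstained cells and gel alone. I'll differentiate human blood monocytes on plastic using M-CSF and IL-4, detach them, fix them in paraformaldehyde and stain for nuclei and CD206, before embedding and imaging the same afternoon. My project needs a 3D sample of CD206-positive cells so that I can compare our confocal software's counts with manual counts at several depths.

These macrophages will be fixed and stained before they touch the cellulose, which settles a good deal. Nanofibrillar gel protocols were developed for living cultures, where nutrients, osmolarity, adhesion and changing phenotype all matter. None of that applies to fixed cells imaged the same afternoon. Nor does antibody have to diffuse through the gel, so uneven penetration cannot masquerade as poorer counting at depth.

What I still need from the material is that it flows under shear and then holds cells in place. That behaviour comes from the fibril network and needs no help from the cells. PBS can stiffen or clump carboxylated fibrils, and heavy dilution would weaken the network, but adding cells in a small volume keeps both effects modest. The positive-displacement pipette suits the viscosity.

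Optically, the fine fibrils of the anionic grade make it fairly transparent. A charged gel might bind free nuclear dye, but staining and washing come first, and the gel-only and unstained controls will show the intrinsic backgrounds. Some loss of signal with depth is likely, though that is part of what the software comparison should encounter. Fifty microlitres in a standard well stands about 1.5 mm high, probably beyond the objective's reach, but the stacks need only cover the accessible part.

M-CSF with IL-4 is a sound way to obtain CD206-positive cells. Detachment could reduce surface staining somewhat, but the software and the human counter will see the same images, so uniform brightness is unnecessary. I see nothing here that calls for a different matrix or a pilot.

Go ahead as planned. Wash the stained cells, resuspend them in a little PBS, and gently mix one part suspension into nine parts gel, aiming for about a million cells per millilitre overall. Pipette slowly to avoid bubbles, dispense 50 µL per well, and let the gel recover for about half an hour, covered and in the dark. Then collect stacks at your chosen depths and count the same volumes by both methods.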